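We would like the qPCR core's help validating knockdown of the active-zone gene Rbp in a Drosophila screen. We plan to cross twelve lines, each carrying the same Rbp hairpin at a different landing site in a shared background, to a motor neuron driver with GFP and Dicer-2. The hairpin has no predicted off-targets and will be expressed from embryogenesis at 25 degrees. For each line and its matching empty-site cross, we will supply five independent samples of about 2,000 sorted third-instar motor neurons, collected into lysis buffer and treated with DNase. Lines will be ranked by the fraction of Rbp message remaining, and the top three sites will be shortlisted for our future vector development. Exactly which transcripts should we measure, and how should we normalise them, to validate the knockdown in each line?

The natural choice is Rbp itself against stable reference transcripts, so the question is whether anything in your design would make that misleading.

The hairpin contains Rbp sequence, so an amplicon within it could make your most strongly expressing site look like the weakest silencer. Placing the amplicon outside it removes that problem. Unspliced nuclear RNA largely escapes silencing and could rise if the neurons compensate, but an exon-junction assay excludes it. Lingering cleavage fragments could understate knockdown, although they usually decay quickly, and an identical hairpin should bias every line similarly.

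Rbp from untargeted cells would mask knockdown in whole tissue, but sorting deals with that. Matching empty-site crosses account for the landing sites, driver and Dicer-2. With no predicted off-targets, there is no particular additional transcript to check. Other synaptic genes could respond to weakened transmission, which makes them poor references, whereas general housekeeping genes have little reason to move together. Protein persistence does not affect a ranking defined by message.

Finally, silencing may saturate with Dicer-2 and expression from embryogenesis, so sites producing different amounts of hairpin could leave similar amounts of Rbp. That would still validate knockdown, but could produce ties.

I would therefore measure four transcripts: Rbp, RpL32, eIF1A and alphaTub84B. Use efficiency-validated assays, with the Rbp amplicon spanning a junction shared by the targeted isoforms and lying outside the hairpin. For each sample, subtract the mean Cq of the three references from the Rbp Cq. Then subtract the mean of that difference in the matching empty-site samples. With near-perfect amplification efficiency, two raised to the negative of this value is the fraction remaining. Calculate means and confidence intervals on the Cq scale, using the five independent samples per cross as replicates.

I am confident this will measure knockdown fairly and expect it to separate weak sites from strong ones, though the exact order of your best three may be unresolved.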